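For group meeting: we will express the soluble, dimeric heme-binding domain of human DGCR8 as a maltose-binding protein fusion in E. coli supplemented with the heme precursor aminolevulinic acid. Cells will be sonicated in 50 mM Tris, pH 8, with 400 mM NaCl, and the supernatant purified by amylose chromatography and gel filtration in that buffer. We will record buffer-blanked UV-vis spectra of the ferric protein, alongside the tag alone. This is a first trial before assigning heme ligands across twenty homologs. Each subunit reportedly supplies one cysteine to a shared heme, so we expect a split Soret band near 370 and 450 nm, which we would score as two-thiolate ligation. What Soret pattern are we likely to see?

The split Soret depends on ferric heme sitting between two cysteine thiolates, one from each subunit, so let's see whether anything in this preparation would take that arrangement away.

First the dimer has to form and load. Maltose-binding protein is bulky, but it is monomeric, and the domain brings its own dimerization surface. Aminolevulinic acid helps heme supply keep up with expression. Incomplete loading is still possible, but empty protein has no Soret band, so it would weaken the signal without moving the peaks.

Could something replace a cysteine during purification? Imidazole would be a candidate with a nickel column, but amylose is eluted with maltose, which won't compete for the iron, and gel filtration follows. Tris and chloride are poor competitors against two ligands held in place by a folded protein. A pH of 8 favors keeping the bound cysteines deprotonated, and the salt should help solubility and reduce nucleic acid carryover.

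What about oxidation state? Reducing the iron could cost it thiolate ligation, but the buffer has no reductant, and handling in air favors the ferric form. Cysteines in empty protein might oxidize, though that again would mainly limit occupancy.

Could something else mimic the pattern? Loose heme absorbs broadly around 385 to 400 nm, and most contaminating hemoproteins peak around 405 to 425 nm, so neither gives the expected pair. A P450-type band at 450 nm needs ferrous heme and carbon monoxide, which this procedure doesn't supply. The tag-alone sample covers color associated with the tag or purification.

I'd therefore expect a split Soret near 370 and 450 nm, and for this human domain it is reasonable to score that as two-thiolate ligation. Run the trial as planned.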